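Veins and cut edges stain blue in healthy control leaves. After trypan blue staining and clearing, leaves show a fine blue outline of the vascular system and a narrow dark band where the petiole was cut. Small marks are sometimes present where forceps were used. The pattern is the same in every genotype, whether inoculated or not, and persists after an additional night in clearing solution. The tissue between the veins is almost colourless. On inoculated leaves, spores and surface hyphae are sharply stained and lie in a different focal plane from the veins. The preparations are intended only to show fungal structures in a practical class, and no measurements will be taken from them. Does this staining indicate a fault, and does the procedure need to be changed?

No, this is normal trypan blue staining, and the procedure does not need changing. The dye marks dead or damaged cells as well as fungal structures. Mature xylem vessels are dead and routinely retain it, while cutting and gripping the leaf kill cells locally. Nearly colourless tissue between the veins and sharply stained hyphae show that both staining and clearing have worked, so the extra night is unnecessary.

For the class, a few small things will help:

1. Show an uninoculated leaf first, so students learn to recognise veins and handling damage.
2. Have them find an area between veins with the 10× objective, then focus on the surface at 40× to see spores and hyphae. Xylem lies deeper and often shows spiral wall thickenings.
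3. Ask them to lift leaves by the petiole and mount them inoculated side up, since cleared tissue tears easily.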